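Reading quickly, I would have blamed the altered petal cells of iodide-treated Arabidopsis on lost hydrogen peroxide, since removing it is iodide's job. But repeated doses also raise the superoxide signal, for unknown reasons, and either change could affect cell shape.

Streptomycin sets a similar trap in leaves. Given to stop chloroplast protein synthesis, it also slows removal of a protective pigment, apparently indirectly, although the enzyme responsible is made outside the chloroplast. Both treatments change more than their labels promise.

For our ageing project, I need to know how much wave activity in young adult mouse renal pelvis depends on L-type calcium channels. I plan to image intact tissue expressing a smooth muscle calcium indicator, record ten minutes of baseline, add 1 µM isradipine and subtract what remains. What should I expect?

I too would be crediting one target with everything a treatment does, and any other contributor it disabled would swell that credit. My peroxide is the L-type channel, and my unwatched neighbour is the T-type channel, which isradipine also inhibits. I expect detectable waves to vanish, giving a possibly inflated answer of 100%.

Yet 1 µM nicardipine, another dihydropyridine, spares their frequency and propagation. That may reflect the less sensitive L-type subtype Cav1.3, though neither explanation has been tested directly. I'll run both drugs, the selective T-type blocker TTA-A2 and vehicle in separate preparations, in tenfold steps from 1 nM to 10 µM. If only isradipine works among the dihydropyridines, I'll write "isradipine-sensitive waves".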